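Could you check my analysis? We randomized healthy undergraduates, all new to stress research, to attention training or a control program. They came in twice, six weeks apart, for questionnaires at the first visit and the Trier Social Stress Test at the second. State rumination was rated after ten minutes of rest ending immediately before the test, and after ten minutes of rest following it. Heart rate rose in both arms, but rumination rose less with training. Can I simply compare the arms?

Dismissing the smaller rise as a second-visit artifact would be a mistake here. Rumination increases can nearly vanish when people repeat a social stressor, even while heart rate responds, and an early baseline can hide a rise. Your students faced the panel only once, since their first visit involved questionnaires, and their resting baseline came directly before it.

Go ahead with the usual comparison. Regress post-stress rumination on arm and pre-stress rumination, then report the adjusted difference with its 95% confidence interval as the estimated effect of training.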